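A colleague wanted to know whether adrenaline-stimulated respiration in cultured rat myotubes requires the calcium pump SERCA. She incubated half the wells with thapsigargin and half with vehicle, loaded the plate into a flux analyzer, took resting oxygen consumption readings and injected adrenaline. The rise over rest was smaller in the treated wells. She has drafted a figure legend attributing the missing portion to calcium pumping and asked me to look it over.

The legend is premature because recording began after treatment. Thapsigargin may lift resting respiration, which shortens the climb even to an unchanged peak. Whether it does so in myotubes needs measuring.

Repeat with the drug injected during the run. Read each well untreated (B), after drug or vehicle (D), and at the adrenaline peak (P). From group means, calculate the sensitive fraction as 1 − (P − B)drug / (P − B)vehicle. If only P − D shrinks, the raised baseline explains it. Dependence becomes plausible when P − B falls too and toxicity is excluded.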